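To silence a signal in half of a developing fly wing, biologists can deplete its receptor or supply a truncated one. For JAK/STAT signalling, the choice matters. Depletion lets surplus signal molecules spill into the other half, whereas the truncated receptor still catches them.

Leftover grip is less welcome in neurons. The adhesion protein cadherin, stripped of its sticky outer region, can stop them migrating, probably because its tail still collects the normal protein's partners. In each case, a part that no longer works goes on binding.

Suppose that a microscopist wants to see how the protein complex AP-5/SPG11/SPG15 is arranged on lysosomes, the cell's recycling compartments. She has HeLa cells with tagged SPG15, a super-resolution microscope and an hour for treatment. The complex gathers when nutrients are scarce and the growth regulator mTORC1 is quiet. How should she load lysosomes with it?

She can quieten the regulator by dislodging it or by disabling it in place, and anything left in place may crowd out other proteins. Drugged mTORC1 stays on lysosomes, still attached like the receptor and the cadherin. The fly biologist benefits from such persistence, but she would lose the very thing she hopes to photograph.

Within an hour, the inhibitors Torin1 and rapamycin drive the complex below even its fed level, possibly because trapped mTORC1 excludes it. Starvation releases mTORC1 and draws the complex in. She should starve for the hour, and stain a spare coverslip to confirm that mTOR has left the lysosomes.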